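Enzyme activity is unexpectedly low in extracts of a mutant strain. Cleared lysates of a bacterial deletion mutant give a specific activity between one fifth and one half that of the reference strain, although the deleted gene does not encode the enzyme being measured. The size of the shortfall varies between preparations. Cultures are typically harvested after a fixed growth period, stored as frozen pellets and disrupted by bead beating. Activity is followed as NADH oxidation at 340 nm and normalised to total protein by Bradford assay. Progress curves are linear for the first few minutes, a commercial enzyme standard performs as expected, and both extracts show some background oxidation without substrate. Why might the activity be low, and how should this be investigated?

The likeliest explanation is that the strains are harvested in different physiological states. If the mutant grows more slowly, a fixed harvest time catches it in a different growth phase, which could explain both the shortfall and its variability. Record growth curves, then harvest three independent cultures per strain at the same mid-exponential OD and process them together.

If the gap persists, consider these causes:

- Extraction may be uneven or damaging. Match cell density and bead load, cool between bursts, and compare protein yields and activity from fresh and frozen pellets.
- Background oxidation may distort the comparison. Subtract each extract's substrate-free rate, and confirm that the net rate scales with extract volume.
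- The deletion may reduce expression, stability or cofactor supply. Measure enzyme abundance by immunoblot or targeted proteomics, and try adding any known cofactor.
- If the enzyme's gene lies next to the deleted one, part of it or its promoter may have been removed too. Map the construction primers or sequenced junctions onto the current annotation, and build a narrower deletion if either is damaged.
- A polar effect or secondary mutation may be responsible. Complement the deletion, and if that fails, check neighbouring gene expression and sequence or rebuild the strain.

A quick check with existing extracts is to assay them separately and mixed. Less than additive activity suggests an inhibitor, which desalting may remove, whereas additive rates point to less active enzyme. A deficit that survives matched harvesting and is rescued by complementation with the deleted gene alone is good evidence of a real effect of the gene.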